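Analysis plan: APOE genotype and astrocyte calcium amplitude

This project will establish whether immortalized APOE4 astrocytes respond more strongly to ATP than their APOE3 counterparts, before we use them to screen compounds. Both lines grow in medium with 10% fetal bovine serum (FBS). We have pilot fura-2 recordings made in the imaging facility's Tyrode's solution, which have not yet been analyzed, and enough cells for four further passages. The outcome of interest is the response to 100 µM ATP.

Primary comparison. Genotypes will be compared with 10% FBS present throughout washing, 25 minutes of de-esterification, baseline and ATP delivery. We will use one lot in phenol-red-free, HEPES-buffered DMEM at pH 7.4 and 37°C. The pilot cannot settle this comparison, because 2-5 minutes in serum-free solution can bring APOE3 peaks up to APOE4 levels and conceal a roughly 2.5-fold gap.

Additional arms. Each passage will include coverslips given five minutes in Tyrode's solution, and others subsequently restored to serum for five minutes. These arms will never be pooled with the primary one.

Measurements. From background-subtracted signals, we will calculate R = F340/F380 and report resting R, peak minus resting R, and the fraction of that rise left after 20 seconds.

Model. Passage means will be fitted as rise ~ genotype × medium + passage. We expect an interaction in which withdrawal reversibly increases only APOE3 peaks.

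Interpretation. Because this behavior is known from only one pair of lines, we will verify it with another FBS lot. Equal peaks will prompt checks of bath composition and dye saturation.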